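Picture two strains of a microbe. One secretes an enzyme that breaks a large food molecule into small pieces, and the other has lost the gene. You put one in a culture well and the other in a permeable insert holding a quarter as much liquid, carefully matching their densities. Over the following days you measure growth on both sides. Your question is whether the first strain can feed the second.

Which strain did you put in the insert? That choice may decide your answer.

Start by asking whether some essential nutrient is available only through the enzyme. If the cells can eat directly, expect no collapse. Otherwise, count the mouths on both sides of the membrane. Multiply density by volume for each strain, then divide the non-producer count by the total. Call that f. With producers in the well, your f is 0.2. With producers in the insert, it is 0.8.

You might think that fewer producers just means waiting longer, and sometimes it does. But they alone pay for the enzyme, and their neighbours take the food that would have built more producers. That is the likely reason why Bacillus subtilis on protein can thrive on both sides at 0.2 and show no measurable growth on either at 0.8. As a rough, model-based guide for Bacillus only, expect to lose a third of the yield at one-tenth non-producers, and most of it at half. To show rescue, give producers the big compartment.

Now, results from different labs are mixed. In other organisms, mixtures can catch up with pure producers or even beat them. So test your own system. Hold the layout fixed, because a swap changes both position and ratio, and vary the inoculum ratio and substrate concentration. Follow every mixture to its own plateau, even after the producer control has finished. For static Bacillus at 30°C on albumin, budget nine days to begin with.

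Record total yield, and also the final non-producer fraction divided by the initial one. That is their relative fitness, and they can be winning in a culture that is failing.

Finally, if nothing grows, compare with producers opposite cell-free medium to see what dilution alone does. Repeat the pairing on something directly usable, such as glutamate, where both should grow. And don't pronounce the cells dead, because starved Bacillus makes spores.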